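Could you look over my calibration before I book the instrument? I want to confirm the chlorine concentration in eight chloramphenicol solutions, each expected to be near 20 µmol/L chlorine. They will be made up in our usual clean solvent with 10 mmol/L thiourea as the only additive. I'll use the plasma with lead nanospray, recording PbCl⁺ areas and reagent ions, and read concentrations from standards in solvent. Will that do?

Yes, it will. Extra care is needed with a matrix such as 500 µmol/L phosphorus as glyphosate, where apex reagent ions fall further than the PbCl⁺ area and scaling by their loss overstates the added chlorine. Your only additive is 10 mmol/L thiourea. At about 20 µmol/L chlorine, that barely changes either PbCl⁺ or the reagent ions, so there is no meaningful suppression to correct.

Run solvent standards that bracket 20 µmol/L, subtract the reagent blank, and read your eight concentrations directly from the external calibration line.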